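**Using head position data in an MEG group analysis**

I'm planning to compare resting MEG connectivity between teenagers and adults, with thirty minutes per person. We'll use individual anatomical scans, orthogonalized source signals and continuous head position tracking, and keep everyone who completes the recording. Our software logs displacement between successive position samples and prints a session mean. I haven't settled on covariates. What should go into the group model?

**Best answer**

Source leakage is what most readers will raise, but orthogonalization already addresses it.

Be more careful with that printed mean. Collapsing a changing nuisance to its average hides whether it came in bursts, oscillations or slow trends, and each may disturb a measurement differently. Teenagers who lurch and adults who gradually sink could score alike, leaving a movement effect of either sign to be mistaken for development.

For MEG, treat this as a suspicion. It is known from fMRI that mean framewise displacement omits reproducible differences in spikiness, spectrum and temporal persistence. Calculate such features, plus magnitude, from your displacement logs, choosing frequency bands suited to the tracking rate. Standardize them across participants and compare the age groups on their principal components. Try about five as covariates. Then check, with partial least squares and permutations, whether the features predict what remains of connectivity. If they do, add components and test again.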